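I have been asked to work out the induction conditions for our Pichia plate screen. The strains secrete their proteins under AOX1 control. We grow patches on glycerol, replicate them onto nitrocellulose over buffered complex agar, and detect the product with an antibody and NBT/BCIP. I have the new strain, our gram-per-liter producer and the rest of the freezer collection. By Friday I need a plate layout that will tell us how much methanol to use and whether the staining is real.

First I need to get out an empty-vector strain, because that will be my negative control. My instinct was to use the producer without methanol, but a strong secretor can stain as darkly there as at 1%. Leaving glycerol probably derepresses AOX1 a little, the membrane collects protein for hours, and the enzyme reaction saturates. A trickle from that strain could look like full output, and testing smaller doses would not bring back the contrast.

I will put the new strain, the producer and the empty-vector strain on plates with 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. The methanol-free plates will go in a separate incubator, away from vapor.

Before staining, I must wash off the cells, since their phosphatases also convert NBT/BCIP. All membranes for one antigen will get equal development, but each antigen needs its own timing. Color can appear within 30 seconds, so I should watch from the start.

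I expect the producer to be dark throughout. If the empty-vector patches also stain, I will look for residual phosphatase or nonspecific antibody binding.

The dose has to come from the new strain's response. If it secretes weakly, staining may rise over roughly 0.05–0.2%, making 0.2–0.3% a sensible choice. If it is dark everywhere, showing dose dependence will take a weaker secretor or diluted culture supernatants. Shorter incubation or a glucose plate might give contrast, though I would pilot either. Before calling any two conditions equal, I will run a Western blot on serial dilutions of supernatants from cultures of matched density.

The evidence for full staining without methanol is thin, the explanation is untested, and vapor could contribute. My isolated plates will show whether it holds here. I will not extend it to liquid yields, minimal media or plates with a repressing carbon source.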